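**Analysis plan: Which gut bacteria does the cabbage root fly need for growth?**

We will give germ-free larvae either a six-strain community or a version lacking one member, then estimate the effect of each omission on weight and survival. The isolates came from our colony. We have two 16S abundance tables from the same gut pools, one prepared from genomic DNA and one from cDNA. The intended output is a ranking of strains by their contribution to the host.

Genomic reads arise from gene copies, whereas cDNA reads arise from ribosomes, whose number per cell depends on taxon and growth state. Because we dispense cells, the DNA table will define the complete community. RNA proportions could oversupply one strain and make that baseline harmful. Removing the strain would then improve survival, wrongly branding a normal resident as detrimental.

1. Each share will equal the member's mean DNA abundance divided by the six-member sum. We will add members if the leader far exceeds its surveyed range.
2. Separately grown strains will be equalized for viable density in nutrient-free buffer and mixed by share, with the dose taken from substrate plate counts.
3. Since evidence for this default is sparse and inconsistent across laboratories, we will first compare survival and weight with natural-community and germ-free controls, and culture survivors' guts.
4. Survival below germ-free levels will count as harm. Poor performance will prompt a reduction in the dominant strain.
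5. Only after validation will we rank omissions by their difference from the complete mixture, using dishes as replicates.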